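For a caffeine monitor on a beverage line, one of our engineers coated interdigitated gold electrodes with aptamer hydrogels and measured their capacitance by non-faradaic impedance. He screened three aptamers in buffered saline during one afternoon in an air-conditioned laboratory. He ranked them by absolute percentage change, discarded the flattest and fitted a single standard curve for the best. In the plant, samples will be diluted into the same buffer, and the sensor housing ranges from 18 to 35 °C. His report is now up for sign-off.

I would return the report for one more experiment. Leaving out the transistor does not remove the dependence on DNA shape. Caffeine is neutral here, and a dilute gel in salt can plausibly report it because binding changes the layer's thickness t and hence C ≈ εA/t, for permittivity ε and area A.

How the layer moves seems to depend on how the unbound DNA is folded, which varies with temperature. An aptamer can therefore raise capacitance when cool, do nothing when slightly warmer and lower it when warmer still, binding throughout. One afternoon's ranking cannot reveal that, and absolute percentages would conceal the reversal anyway.

First, he should restore the discarded aptamer and coat at least three electrodes per candidate, with nonspecific DNA controls at equal loading in the same buffer.

Second, and most importantly, he should measure with the gels held at 18, 21, 25, 30 and 35 °C. Each temperature needs its own blank, C₀, repeated until drift stops. Caffeine then goes in at rising concentrations, with 15 minutes before each reading.

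Third, he should retain the sign of R = C − C₀. Responses that stand well above the controls can be fitted to R = Rmax·c/(KD + c), where c is free caffeine. The resulting KD describes the immobilized aptamer and may differ from the solution value.

Fourth, he should list the response direction for every aptamer and temperature, and add intermediate settings wherever it vanishes or turns over. Calorimetry at a flat point will show whether caffeine still binds, and circular dichroism with and without caffeine will help show whether the fold changes.

I will approve a candidate with a strong response in one direction across the plant's range, or a housing thermostatted well away from any null. This behavior is documented only narrowly, for cortisol aptamers in transistor gels, so he cannot borrow their temperatures or signs and may find no reversal at all.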